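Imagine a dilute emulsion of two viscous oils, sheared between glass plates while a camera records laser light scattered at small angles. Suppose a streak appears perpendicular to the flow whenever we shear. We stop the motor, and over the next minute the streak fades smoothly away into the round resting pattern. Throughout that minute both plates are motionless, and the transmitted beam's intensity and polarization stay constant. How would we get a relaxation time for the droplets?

There is a circumstance in which you should distrust such a streak. The cell and its optics can make one by themselves, and it can brighten and disappear as the glass plate turns through the beam. That is why we normally look at an empty cell through a full revolution.

But look at when our streak disappears. Nothing is turning. The beam passes through the same patch of glass, with the same intensity and polarization, for the whole minute. A streak belonging to that patch would stay put. Ours fades away entirely, so we are watching the emulsion relax, and we can analyze it in the usual way.

First, set time zero at the moment the flow stops. Record several frames per second at fixed exposure and gain, avoiding saturation, until the pattern stops changing.

Second, choose a ring of scattering vectors outside the beam stop, and use it for every frame.

Third, within that ring, average the intensity in sectors centered on 90° and 270° to the flow. Subtract the average in equally wide sectors centered on 0° and 180°. Call the difference D(t).

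Fourth, fit D(t) = D₀ exp(−t/τ) + C, where C allows for a constant offset. Inspect the residuals. Droplets of different sizes relax at different rates, so if one exponential fits poorly, give the time for D to fall halfway to its final value instead.

Finally, repeat the shear and stop to estimate the uncertainty, and state the temperature, preceding shear rate and ring used.

Keep the streak in the analysis, and report its decay time as a measure of how quickly the stretched droplets recover their shape.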